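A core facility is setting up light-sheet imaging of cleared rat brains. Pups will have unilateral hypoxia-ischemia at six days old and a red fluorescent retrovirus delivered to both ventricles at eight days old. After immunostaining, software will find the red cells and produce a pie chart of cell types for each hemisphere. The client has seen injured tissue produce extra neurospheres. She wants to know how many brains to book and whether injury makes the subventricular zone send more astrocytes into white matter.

First obtain the total number of red cells on each side, and calculate R = injured total / contralateral total. All three answers depend on it.

Question 1: Which hemisphere determines the booking?

Answer: The injured one probably does. The vector labels accessible cells that are dividing around injection. Most are progenitors, which the insult kills, whereas the extra neurospheres reflect rare, resistant stem cells. Image pilot brains 48 hours after injection, while most labeled cells are still in the subventricular zone, and allow roughly 1/R times as much injured tissue. Include hypoxia-only shams to test whether the opposite hemisphere is a fair reference. The pilot matters because support for this deficit comes from few animals, one model and one injection time.

Question 2: Would a larger astrocyte slice mean more astrocytes?

Answer: That depends on how much the whole pie has shrunk. Allow about three weeks for maturation, then identify astrocytes with GFAP and oligodendrocytes with GST-pi. Give faint and double-negative cells their own category, since they may be immature. Export counts as well as fractions, and measure R again in white matter at that age. The ratio of labeled astrocyte numbers is R × (injured fraction / contralateral fraction). A tripled slice would represent a gain only if R exceeded one third.

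Question 3: Would the charts show that cells had changed fate?

Answer: They could not establish that alone. A low R at 48 hours suggests fewer founders or very early death, and a further decline by the endpoint suggests poorer survival or expansion. To help distinguish these, count dividing subventricular cells in littermates on injection day and stain for apoptosis afterward. Selective loss of oligodendrocyte founders or their progeny could enlarge the astrocyte slice without any cell switching fate.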